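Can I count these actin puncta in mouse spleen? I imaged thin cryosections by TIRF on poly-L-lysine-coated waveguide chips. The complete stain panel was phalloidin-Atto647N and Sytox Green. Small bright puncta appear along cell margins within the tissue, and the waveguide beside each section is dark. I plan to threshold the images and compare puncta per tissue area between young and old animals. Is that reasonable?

Discarding these puncta as staining deposits would probably throw away real actin. Dense bright deposits are a concern on waveguide chips when phalloidin and a CellMask dye are used on the same section. Your panel contains no CellMask, phalloidin combines cleanly with nuclear stain, and Atto647N alone is no reason for suspicion. The dark waveguide and plausible location support the ordinary reading.

Go ahead as planned. Keep acquisition settings identical, subtract background, apply one threshold rule throughout, and divide counts by tissue area. Compare the age groups with each animal as a replicate.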